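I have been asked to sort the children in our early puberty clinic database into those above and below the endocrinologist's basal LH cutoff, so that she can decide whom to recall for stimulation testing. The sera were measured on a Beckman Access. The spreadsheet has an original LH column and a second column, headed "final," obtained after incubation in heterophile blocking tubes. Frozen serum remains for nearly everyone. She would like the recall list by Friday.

I cannot build this list from the "final" column. With Access LH, blocking can itself create high values, possibly through mouse antibodies interacting with the goat anti-mouse particles. Most children's results will hardly shift, but a substantial minority could multiply by two to forty, enough to make a prepubertal child look pubertal. No single correction factor could undo something so uneven.

First I'll divide each final value by its original, plot the ratios logarithmically, and mark changes beyond 2.8 times the replicate coefficient of variation, along with every cutoff crossing.

Then I'll request Roche Cobas measurements of untreated and treated portions. Several clean controls should go through both analyzers too, since the evidence is sparse and our tube product may behave differently. Untreated pairs will show the ordinary platform offset, which matters near her cutoff.

If only Access rises, I'll discard that treated value as a likely artifact. If Access falls into agreement, I'll suspect real interference in the original. I'll classify from untreated results that agree across platforms and send her the discordant cases for individual review, whatever blocking did.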